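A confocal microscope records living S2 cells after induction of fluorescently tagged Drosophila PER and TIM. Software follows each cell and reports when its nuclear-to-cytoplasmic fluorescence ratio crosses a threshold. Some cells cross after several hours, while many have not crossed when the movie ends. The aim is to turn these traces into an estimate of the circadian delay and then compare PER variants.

Most people would first equate crossing time with clock delay. But the complex must both become ready and be transported by importin α1, so, roughly, observed lag = preparation time + transport time. Scarce importin, suspected in some sublines, inflates the second term, although it apparently does not limit period in flies. One measurement cannot separate two terms. Therefore, film wild-type proteins with co-transfected full-length importin α1 or empty vector. Earlier or more frequent crossing indicates limiting capacity, in which case compare variants under both conditions. Attributing any remaining lag to the clock requires pacemaker neurons.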